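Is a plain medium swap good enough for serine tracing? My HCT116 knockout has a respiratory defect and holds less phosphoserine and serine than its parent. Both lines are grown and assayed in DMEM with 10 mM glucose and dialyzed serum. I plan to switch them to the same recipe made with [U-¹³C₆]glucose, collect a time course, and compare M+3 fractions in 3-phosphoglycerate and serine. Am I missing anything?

Your cells show their phenotype while growing on glucose, so the sugar they already use is a good tracer. Trouble arises when a defect appears only on galactose, which enters glycolysis slowly. That case calls for spiking labeled glucose into the existing medium for just 10–30 minutes, so that the precursor is labeled before the phenotype fades. You have no galactose-adapted state to preserve. Go ahead with your swap and time course, treat both lines identically, correct for natural abundance, and compare serine labeling alongside 3-phosphoglycerate labeling.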